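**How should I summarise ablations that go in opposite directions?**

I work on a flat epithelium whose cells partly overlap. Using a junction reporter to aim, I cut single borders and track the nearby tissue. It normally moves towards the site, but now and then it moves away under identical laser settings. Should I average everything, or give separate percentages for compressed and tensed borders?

**Best answer:** Before doing either, find out what lay below each cut. In sheets like yours, a shot at a junction can also injure an underlying nucleus. Such injury is linked to outward movement resembling tension, though the evidence is a correlation from fly amnioserosa alone. Repeat with a contrasting nuclear label, inspect a stack before each shot, and choose borders with no nucleus underneath. Recheck the nuclei afterwards without knowing which way the tissue went, then tabulate injury against direction. Consider tension only if outward movement survives the exclusion of nuclear hits.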